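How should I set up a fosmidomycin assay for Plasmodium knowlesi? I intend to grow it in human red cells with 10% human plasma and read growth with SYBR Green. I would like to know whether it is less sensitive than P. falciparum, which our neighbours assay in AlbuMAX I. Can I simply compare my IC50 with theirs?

That comparison could make a medium difference look like a species difference. In cultured P. falciparum NF54, even 10% human plasma blunts fosmidomycin, and delipidation brings the IC50 down to about a third. The parasite uses its prenol kinase to salvage a lipid, probably geranylgeraniol, that partly makes up for blocked isoprenoid synthesis. This is established for NF54, so test your own species as follows.

1. Split one donor's plasma, leaving part whole.
2. Delipidate 20 mL by solvent extraction, then dialyze it overnight against 5 L of 0.9% saline to clear the solvent.
3. Make one medium with 10% whole plasma and another with 10% delipidated plasma. Give the second 30 µM palmitate, 30 µM oleate and 6 µM cholesterol.
4. Run fosmidomycin dilutions side by side, with drug-free wells for each medium. The falciparum assay lasts 72 hours. If you adjust that for the shorter knowlesi cycle, treat both arms alike.
5. Run the pair three times with the same red cells and readout.

Look at drug-free growth first, because a shift is hard to interpret if your species struggles in the extracted plasma. If growth is similar and delipidation consistently lowers the IC50, report both values. You will have shown that the medium matters, without identifying a lipid or ruling out an effect of processing. If the values agree within assay error, keep your usual medium for that lot, although salvage could be operating in both arms.

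Your neighbours' value is no salvage-free reference either. Falciparum parasites lacking the kinase become more sensitive in both AlbuMAX I and delipidated plasma.

For the species comparison, choose a medium in which both grow well, assay them with the same lipid source, lot and concentration, and report those details with each IC50.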